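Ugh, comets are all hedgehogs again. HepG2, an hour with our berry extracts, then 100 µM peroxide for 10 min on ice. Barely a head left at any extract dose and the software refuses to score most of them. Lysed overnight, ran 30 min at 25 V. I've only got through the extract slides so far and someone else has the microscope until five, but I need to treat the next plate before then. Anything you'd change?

I'd lower the peroxide, as 100 µM is probably saturating the assay. On the next plate:

1. Run 0, 12.5, 25, 50 and 100 µM, freshly diluted, for 5 minutes on ice, aiming for 30 to 50% tail DNA. If wells are short, test the extracts against 25 µM.
2. Include extract-only wells and rinse before adding peroxide, since berry polyphenols can generate peroxide in medium.
3. Check that 25 V gives about 1 V/cm in your tank, and run for 20 minutes.

At five, read the controls first. If untreated cells are also hedgehogs, suspect handling or electrophoresis, and try gentler trypsinisation, 37 °C agarose and fresh, cold buffers. If they're clean and peroxide alone gives hedgehogs, it's the dose. If peroxide alone is scorable, lower the extract concentrations.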